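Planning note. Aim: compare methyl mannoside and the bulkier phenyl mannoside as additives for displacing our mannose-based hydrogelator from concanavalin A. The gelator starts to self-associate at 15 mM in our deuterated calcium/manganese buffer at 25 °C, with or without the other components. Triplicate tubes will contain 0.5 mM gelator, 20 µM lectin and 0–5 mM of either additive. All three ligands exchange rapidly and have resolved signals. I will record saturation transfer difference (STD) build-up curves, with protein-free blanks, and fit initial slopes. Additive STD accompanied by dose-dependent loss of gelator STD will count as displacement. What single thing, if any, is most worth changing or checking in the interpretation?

An STD signal tells us that a ligand picked up saturation from something large and carried it back into solution. So we ask whether anything besides the lectin could supply that saturation, and whether anything besides displacement could take it away.

Gelator assemblies are the obvious alternative source, since they could be saturated like a protein, and an additive that dissolved them would mimic competition. But we are at 0.5 mM, thirtyfold below the onset of self-association, and that onset holds with the other components present. The protein-free blanks would also expose any such signal, along with direct irradiation of a ligand, including the phenyl protons.

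Could the gelator signal fall while it stays bound? Very slow release would suppress STD, but all three ligands exchange rapidly. Resolved signals keep the growing additive peaks out of our gelator integrals, and initial slopes largely remove the effects of differing relaxation and rebinding. Sequestration by the additive is implausible for these dilute small molecules, particularly when it leaves the association threshold unchanged. Loss of active lectin would lower the signal too, but monovalent mannosides cannot crosslink it, and the buffer supplies the metals it needs.

The phenyl group might touch a hydrophobic patch outside the sugar site and acquire STD there. That alone would not meet our criterion, because we also require dose-dependent loss of gelator STD. An allosteric effect could formally give both, but all three ligands carry mannose and concanavalin A has one such site per subunit, making direct competition much the simplest explanation. With 20 µM lectin, ligand depletion is slight, and up to a tenfold excess of additive over gelator gives us a reasonable range for comparing the two.

We are left with little risk of mistaking another process for displacement. Nothing in the interpretation needs changing, and we can go ahead as planned.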